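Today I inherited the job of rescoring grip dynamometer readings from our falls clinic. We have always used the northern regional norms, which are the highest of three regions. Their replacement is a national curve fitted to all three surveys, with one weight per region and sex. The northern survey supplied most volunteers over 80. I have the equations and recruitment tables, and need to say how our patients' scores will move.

Announcing that everyone improves could be wrong for our oldest patients. The growing northern share can flatten the fitted decline, even lifting it above the northern curve. Spirometry has a likely parallel: pooled GLI 2023 FVC exceeds the 2012 European prediction beyond about 78 in women and 91 in men.

I will calculate regional shares per age band as weight × count over the summed products, then plot both equations by sex. Each score becomes old score × old prediction / new prediction, so it falls wherever the national curve is higher.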